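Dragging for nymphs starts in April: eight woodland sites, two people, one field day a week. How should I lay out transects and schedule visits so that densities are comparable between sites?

I'd use fixed transects totalling 300 m per site and visit four sites each field day, so all eight are sampled fortnightly from April through June or July.

1. Mark six 50 m transects per site, randomly placed in comparable habitat, at least 20 m apart and 20 m from edges and paths.

2. Drag a 1 m² white flannel cloth at a slow walk, checking both sides every 10 m, since ticks drop off. Record each segment separately and swap damp cloths.

3. Take three transects each, alternating between visits so that collector differences cancel out. Allow 60 to 90 minutes per site.

4. Mix habitat types across the two groups of sites, and rotate the visiting order so that no site always gets the morning.

5. Drag only dry vegetation, above about 7 to 10 °C and without strong wind. Record temperature, humidity and vegetation height, and keep a reserve day for rain.

6. Report nymphs per 100 m² over the same rounds. Model counts as negative binomial, allowing for date, weather and repeated transects.

If travel makes four sites unrealistic, do three a day on a three-week cycle. Where bramble lifts the cloth, flagging works better, but use one method everywhere. A practice day in March will test your timings, and you should both wear permethrin-treated clothing and check for ticks afterwards.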